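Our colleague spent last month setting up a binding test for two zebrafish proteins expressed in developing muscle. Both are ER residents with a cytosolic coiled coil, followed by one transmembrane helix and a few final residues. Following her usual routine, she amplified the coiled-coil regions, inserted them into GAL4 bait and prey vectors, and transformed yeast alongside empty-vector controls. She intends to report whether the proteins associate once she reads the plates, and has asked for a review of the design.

The design cannot support a negative conclusion. These proteins are tail-anchored, and the discarded region may supply the contact surface or align the partners. Removing it can eliminate the whole signal. Trimming seems necessary for a nuclear reporter, yet intact ER proteins can give selective GAL4 signals, by a route that remains unknown.

She should rebuild the experiment as follows.

1. Check both topologies, then amplify each entire coding sequence through its own stop codon. Only a cleavable signal peptide, if present, should come off.
2. Place the GAL4 domains at the N-terminus, making a bait and a prey for each protein. These four plasmids carry the main experiment.
3. Prepare four counterparts ending immediately before the helix, using one additional reverse primer per gene. They reveal anchor dependence and serve as a fallback.
4. In both orientations, plate the intact pair, the two singly shortened pairs and the doubly shortened pair. Read histidine selection and the more demanding adenine selection.
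5. Keep the empty vectors, and add an unrelated ER tail-anchored protein and preferably a close relative. Nothing soluble can control for indiscriminate helix association.
6. For mapping, shorten from the N-terminus, retain the anchor and repeat the controls, as fragments can acquire new partners.

Growth confined to anchored pairs, with clean controls and expressed deletions, means the signal needs the anchor region. It does not establish that the helices touch, since deletion also relocates a protein. Growth of the doubly shortened pair means the cytosolic parts suffice. Growth with the unrelated protein suggests stickiness. If everything is blank, she should move to split-ubiquitin or fish cells.

Positives need co-localization and reciprocal co-immunoprecipitation, using N-terminal tags on anchored and anchorless forms. The basis for this advice is largely one plant protein family, so her side-by-side plates must decide whether it holds here.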